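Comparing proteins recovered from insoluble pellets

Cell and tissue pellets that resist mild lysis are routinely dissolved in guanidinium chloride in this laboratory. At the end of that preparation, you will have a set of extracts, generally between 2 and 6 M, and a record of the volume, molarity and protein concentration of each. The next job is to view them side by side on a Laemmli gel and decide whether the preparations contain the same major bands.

Pause the run to flush the wells and renew the buffer once precipitate has appeared and the dye is in the stacking gel. Guanidinium forms an insoluble salt with dodecyl sulfate, and running straight through leaves that blockage and the excess salt in place. Advance cleanup is usually unnecessary, apparently because sufficient protein migrates in at the outset.

1. Standardize the extracts at about 3 M, because unequal salt makes adjacent lanes run differently. Given volume V and molarity C, raise low samples with V(3 − C)/5 of 8 M guanidinium chloride and lower high ones with V(C/3 − 1) of water. Base your loads on the diluted protein concentrations.
2. Add one part 5× Laemmli buffer to four parts extract, giving roughly 2.4 M guanidinium. Boil and load without delay to limit precipitation in the tube.
3. Start at 80 V and watch for both the deposit and the entry of dye into the stacking gel. The deposit is normal. Disturbing the wells too soon can remove protein that has yet to enter.
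4. Shut off the supply, pipette running buffer through the wells, and exchange the buffer in the gel compartment. This clears the obstruction and the leftover salt.
5. Resume normal running, then stain with Coomassie or silver. Confirm that lanes have uniform widths and separate bands at all sizes before comparing them.
6. Correct distortion by verifying step 1 and loading a smaller volume, which carries less salt. Address faint staining by verifying the input and delaying the flush slightly. Use ethanol precipitation if these measures fail or the extract is too dilute.

Evidence for this procedure is slim. For unfamiliar material, test a known protein mixture with and without guanidinium in widely spaced lanes to detect losses or altered mobility. Higher molarities, other gel chemistries and absolute quantification each require their own validation.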